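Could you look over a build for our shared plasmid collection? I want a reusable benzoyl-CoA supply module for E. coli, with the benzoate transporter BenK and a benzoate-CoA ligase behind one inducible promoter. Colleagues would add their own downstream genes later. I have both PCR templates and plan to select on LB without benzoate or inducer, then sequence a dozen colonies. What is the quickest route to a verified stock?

Put benzoyl-CoA-consuming genes into the module from the first assembly; bbsABCD from Geobacter metallireducens works. In E. coli on rich medium, benK and the ligase each clone alone, but together they give no correct clones, even without added benzoate. The larger plasmid can be built. Probably, leaky expression turns trace benzoate into a thioester that ties up the cell's CoA unless something recycles it.

Sequence your candidates, assay benzoyl-CoA formation, and check that benzoate slows their growth more than that of a transporter-free control. Deposit the version carrying bbsABCD.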